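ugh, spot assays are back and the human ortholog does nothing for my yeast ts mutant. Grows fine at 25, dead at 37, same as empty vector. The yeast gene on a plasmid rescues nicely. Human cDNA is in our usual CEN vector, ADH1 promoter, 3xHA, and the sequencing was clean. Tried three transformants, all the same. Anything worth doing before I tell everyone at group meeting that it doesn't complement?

Yes, do an anti-HA blot and try intermediate temperatures first. Clean sequencing doesn't tell you the protein accumulates, and 37 may be too harsh to reveal partial rescue. More transformants won't help.

Blot cells grown at 25 and after two to three hours at 37, with empty vector and any working HA-tagged strain as controls. A quick NaOH extraction followed by boiling in sample buffer is fine. The same day, spot tenfold dilutions at 30, 32, 34 and 35, and follow them for four or five days. The informative temperature is the lowest one at which empty vector fails.

If the band is weak or missing, move to a GPD promoter or a 2 micron vector, remove any human 5' UTR, and consider a codon-optimized gene. If it disappears only at 37, the protein is probably unstable in heat-stressed yeast, and the cooler plates are your better test. If it's strong, try an untagged version next, especially if the tagged end carries a targeting or lipidation signal. Putting the yeast gene in the identical ADH1 and 3xHA construct checks that design, if your positive control wasn't already built that way. Normal growth at 25 makes serious toxicity unlikely.

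Should the answer really matter to the project, and the gene is essential, do a plasmid shuffle in the deletion strain, selecting against a URA3 plasmid carrying the yeast gene on 5-FOA at 25 and 30. That removes both the heat stress and the mutant protein, which can occupy binding partners and keep the human one out. If expressed, untagged protein fails there too, I'd accept it. Plenty of human orthologs don't replace their yeast counterparts, even with conserved activity.

For group meeting, you can already say that the HA-tagged human construct doesn't rescue this allele at 37, and show the blot beside it if it's ready.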